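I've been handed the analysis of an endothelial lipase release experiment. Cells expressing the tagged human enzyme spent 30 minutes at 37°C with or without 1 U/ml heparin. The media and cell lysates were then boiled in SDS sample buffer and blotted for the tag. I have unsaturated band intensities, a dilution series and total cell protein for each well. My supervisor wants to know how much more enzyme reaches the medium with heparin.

Do I need to allow for decay here? I would if these were phospholipase rates, since warm incubation with this much heparin can make the soluble enzyme lose activity faster. But these samples were denatured and blotted, and the tag is detected whether or not the enzyme was still active. Ordinary densitometry will do.

I'll subtract background, confirm that the bands fall within the dilution series' linear range, and normalize to cell protein. Then I'll divide the heparin signal by the untreated signal and report the fold increase in released protein.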